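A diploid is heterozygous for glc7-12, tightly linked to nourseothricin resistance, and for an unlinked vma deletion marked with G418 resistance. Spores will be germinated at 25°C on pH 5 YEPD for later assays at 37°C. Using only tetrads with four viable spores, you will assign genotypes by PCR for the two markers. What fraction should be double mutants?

Model answer: Poor germination of double mutants might seem a concern, since it would bias complete tetrads towards those lacking them, but these doubles are viable at the permissive 25°C, so little bias is expected.

A conditional allele is being handled on a medium chosen for another mutation, which can change its phenotype and so corrupt a count based on growth. Indeed, pH 5 YEPD lets glc7-12 and rsp5-1 single mutants grow at 37°C, by an unknown mechanism, while their vma doubles grow very poorly. Scoring by heat sensitivity would miss carriers.

Here, however, genotypes come from DNA, using colonies raised at 25°C, where the double grows like the vma single. Suppression may well appear in the later assays, but it cannot change which markers a spore inherited. Ordinary independent assortment applies, and about one quarter should be double mutants.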